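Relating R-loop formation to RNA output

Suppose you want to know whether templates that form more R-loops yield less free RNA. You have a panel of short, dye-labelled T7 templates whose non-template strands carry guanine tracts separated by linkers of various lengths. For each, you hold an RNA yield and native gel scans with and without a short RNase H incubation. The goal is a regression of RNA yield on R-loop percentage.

The customary approach defines R-loops as the signal RNase H removes, but this can put a sequence-dependent error into the predictor. R-loops with a stable G-quadruplex (G4) in the displaced strand may partly survive mild digestion. Templates with single-nucleotide loops tend to be undercounted most, which can distort the slope or conceal a relationship.

Regress instead on the undigested value, 100 × (faster R-loop band + slower R-loop band) / total lane DNA signal. These bands are assigned to R-loops containing a DNA G4 and a DNA:RNA G4, respectively. Use one transcription time and record each species, since their proportions change.

First establish their identity beside untranscribed DNA and the ordinary reaction. Neither should form with 1 mM ITP and 4 mM GMP in place of GTP. With 7-deaza-GTP and GMP, the faster alone should remain. Fold a G4-only marker in 100 mM KCl and 40% PEG-200, cooling from 95 °C at 1 °C per minute. Expect it slightly above duplex, and expect its transcription to produce mostly the faster R-loop. Withhold bands that match the untranscribed marker or persist with ITP, and look for labelled RNA in doubtful ones.

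Next, measure resistance as a separate property. Halt 20 µL of reaction with about 1 µM competitor promoter DNA and digest with 2.5 U RNase H for five minutes at 25 °C. Resistance is the ratio of the faster band's lane fractions after and before digestion.

All samples receive about 10 mM EDTA and 0.08% SDS without heating, since polymerase left bound causes further undercounting. Resolve them on 10% native polyacrylamide at 4 °C for about an hour, and image by direct dye excitation.

This behaviour is known mainly from short linear templates with thymine loops, and findings elsewhere are mixed. Before fitting, check your panel with digestion time courses at 25 °C and 37 °C alongside the marker.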